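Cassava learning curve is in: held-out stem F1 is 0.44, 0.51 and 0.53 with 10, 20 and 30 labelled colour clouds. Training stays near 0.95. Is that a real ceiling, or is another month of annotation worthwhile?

It probably isn't a real ceiling, but I wouldn't spend the month yet. Your curve suggests that doubling to 60 similar clouds might reach the mid to high 0.50s, although three points make that a rough guess. Training F1 of 0.95 shows the network can fit the stems, so I'd spend a week finding out why that doesn't transfer.

1. Overfitting is likeliest. Use full rotation about the vertical axis, a fresh point subsample every batch, scaling of 0.8 to 1.2 and jitter. Try unclipped jitter on training coordinates with sigma at 0, 2, 4, 8 and 12% of plant height, keeping colour and normals computed beforehand. Noise that visibly ruins the organs can help far more than realistic noise, probably by preventing memorisation of positions. It may not suit cassava, so choose on validation stem F1. Colour is also an easy shortcut because cassava stems and petioles vary with variety, age and lighting. Retrain once without colour or heavy jitter. If the score holds or improves, leave colour out or drop it from 20 to 50% of training samples, then recheck the jitter, which may do harm with coordinates alone.

2. The labels may be inconsistent, especially at petioles and shoot tips. Have two people independently label the same three clouds and calculate stem F1 between them. If it is below about 0.8, tighten the rules and correct the existing labels first. A separate petiole class may help.

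3. The held-out plants may differ from the training set. Score each separately and group the results by age, variety and imaging session. If failures cluster, you know what to annotate next.

4. Stems may be too sparsely sampled to learn reliably. If recall is much worse than precision, check that downsampling leaves several points across a stem, and add Dice loss to the cross-entropy.

The quickest start is to colour the errors on your five worst plants. Whole petioles switching class suggest labelling, while errors following shadows or pigmentation suggest colour. Repeat comparisons with three seeds, keeping each plant's scans in one split, because your last gain of 0.02 could be noise.

After the fixes, rerun the 20 and 30 cloud comparison. If it climbs clearly, the month is worthwhile. If it stays flat, try pretraining on a public plant dataset such as Pheno4D, then correct predictions on five to ten difficult new plants.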